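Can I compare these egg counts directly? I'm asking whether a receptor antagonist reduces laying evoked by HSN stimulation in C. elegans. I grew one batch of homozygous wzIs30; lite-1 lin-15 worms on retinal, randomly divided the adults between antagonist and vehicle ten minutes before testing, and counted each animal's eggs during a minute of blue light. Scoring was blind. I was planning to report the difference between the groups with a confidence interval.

Each count reflects how an animal's HSNs developed and how well the circuit works during illumination. Homozygous wzIs30 spoils that development in some worms. This can mislead comparisons between genotypes, since one may be more susceptible, and those comparisons call for heterozygotes and morphology checks.

Your animals, however, came from one batch and were randomized as adults, after their HSNs had formed. The antagonist cannot have changed that development, and any defective worms were allocated by chance. Go ahead and report the difference and its confidence interval. You need no additional crosses.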